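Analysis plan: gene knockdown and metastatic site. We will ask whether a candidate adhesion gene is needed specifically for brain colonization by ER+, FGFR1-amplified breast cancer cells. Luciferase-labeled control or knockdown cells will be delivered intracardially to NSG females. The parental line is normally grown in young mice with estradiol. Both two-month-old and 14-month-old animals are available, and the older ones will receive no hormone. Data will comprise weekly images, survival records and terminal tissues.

A hasty analysis would assume that unsupplemented old mice have negligible body disease, score only their heads, and call the gene brain-specific. Yet aged hosts can sustain metastases throughout the body without added estradiol, even when ovariectomized. We will therefore anticipate extracranial growth in most or all aged controls and treat it as a main outcome.

1. Hosts will be analyzed separately. Each construct will be tested in young ovariectomized mice with and without estradiol, and in aged mice with and without ovaries. Rates from young animals will not substitute for aged baselines.

2. Head and body signals will be tracked separately for several months to capture slower brain progression in aged mice. Growth will mean a sustained rise above tumor-free background.

3. Humane endpoints will cover systemic burden. Removals for body disease will be reported apart from age-related deaths, and early removal will not count as evidence of brain protection.

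4. Enrollment will follow N = k/(s × p), where k is the desired number of affected survivors, s is survival and p is incidence among survivors. Assuming s = 0.65 and p = 0.8, an expected ten affected controls requires 20 mice, or 25 for 90% assurance. Knockdown groups will match. These assumptions rest largely on one line, so an aged pilot will refine them and check tolerance of any drugs used.

5. A blinded reader will count parenchymal lesions in spaced brain sections. Organs will be examined ex vivo to locate the sources of body signal.

6. Knockdown-to-control ratios, with confidence intervals, will be reported for each compartment in each host. Any claim of brain specificity will be limited to the host tested, since the same dependency can be systemic in older animals.

Growth after ovariectomy will not be reported as complete estrogen independence. Non-ovarian sources remain, and why aging permits extracranial growth is unknown.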